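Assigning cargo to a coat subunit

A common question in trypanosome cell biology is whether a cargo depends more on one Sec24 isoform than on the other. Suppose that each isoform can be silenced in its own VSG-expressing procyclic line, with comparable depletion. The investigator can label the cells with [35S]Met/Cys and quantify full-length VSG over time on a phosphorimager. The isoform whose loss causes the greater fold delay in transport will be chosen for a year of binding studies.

The customary chase relies on dilution into complete medium, which does not always stop labeling. In some lines of this type, incorporation persists for up to 30 minutes, concealing early loss and leaving the starting reference too low. By calculation, a fifth more label adds roughly a quarter to the apparent half-time. Unequal errors between cultures could reverse a close ranking. Dropping early points or rescaling to the peak is a poor remedy, since transport is already in progress. Incorporation should be stopped with cycloheximide unless dilution proves sufficient.

1. Test each line, because the effect is thinly documented and not universal. Chase induced and uninduced cells with and without drug, sampling at 0, 5, 10, 20 and 30 minutes. A final concentration of 10–100 µg/mL is a starting range that needs confirmation.
2. Immunoprecipitate cells and medium, and sum full-length VSG and its released fragment. A sustained increase signals continued labeling, while a decrease suggests degradation or poor recovery.
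3. If the untreated sum increases, adopt the lowest effective dose for all cultures being compared. If it stays constant, use no drug.
4. Pulse for about 15 minutes at 10⁸ cells/mL. Add nine volumes of prewarmed complete medium already containing any required drug, mix, and chill the zero sample immediately.
5. Chase for about four hours, confirming that the fragment accumulates as the precursor declines without an initial rise.
6. Fit the fraction remaining in three biological replicates to F(t) = exp(−kt). Report ln(2)/k with its confidence interval, and divide the induced half-time by the uninduced one to obtain the fold delay.

These half-times combine ER exit, surface delivery and cleavage. Values beyond the chase length are imprecise and cannot settle a close contest. Because a translation block may itself change trafficking, compare late decay with and without it, and be wary of comparisons with drug-free measurements.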